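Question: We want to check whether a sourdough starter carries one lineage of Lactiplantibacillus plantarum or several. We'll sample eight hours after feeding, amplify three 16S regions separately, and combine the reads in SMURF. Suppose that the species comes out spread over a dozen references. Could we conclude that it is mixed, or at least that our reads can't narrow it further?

Best answer: Those references would come from a fit with a built-in assumption, and signal that an assumption forbids gets credited to something else. In neutron scattering from oil-water mixtures, treating a sugar-coated interface as one simple step can inflate its fitted area, probably because the sugar layer's signal has nowhere else to go.

Your model assumes equal contributions across the regions that a reference amplifies. One lineage that overamplifies in one region can therefore acquire companions predicted to amplify only there, and miscalled bases add close relatives. You could mistake these for diversity, or for the limit of your data.

Neither conclusion follows yet, because combining regions fits read counts and can give a longer list than one region would. Reconstruct the community from each region alone as well, with settings unchanged. Compare exp(−Σ p ln p) across all four runs, where p is each reference's share of the species. Treat the narrowest list as provisional, and check it against full-length Sanger sequences from isolates.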